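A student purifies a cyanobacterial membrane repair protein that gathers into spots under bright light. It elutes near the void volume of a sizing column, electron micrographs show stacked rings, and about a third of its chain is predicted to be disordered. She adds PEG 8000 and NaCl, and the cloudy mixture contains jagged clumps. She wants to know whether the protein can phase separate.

**1. What would a quick verdict of "it only aggregates" get wrong?**

It would assign the behavior of rings to subunits that were never tested. Assembly can fold and occupy the flexible regions needed for condensation, leaving PEG to clump whole rings.

**2. How should she redo the experiment?**

She should dissociate the rings before crowding and keep them dissociated. A urea titration identifies the lowest concentration at which light scattering shows disassembly while circular dichroism shows a surviving core. If that is 3 M, she can combine protein in 4 M urea with an equal volume of 2 M urea, 200 mM NaCl and 20% PEG, both buffered. After fifteen minutes, she should look for spheres under the microscope, since cloudiness cannot distinguish them from clumps. If the core unfolds first, this route is unsuitable.

**3. How can she tell whether denaturation caused any droplets?**

She should crowd an assembly-defective mutant without urea. Droplets there point to disassembly as the cause, although they would not prove that the cellular spots are condensates.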